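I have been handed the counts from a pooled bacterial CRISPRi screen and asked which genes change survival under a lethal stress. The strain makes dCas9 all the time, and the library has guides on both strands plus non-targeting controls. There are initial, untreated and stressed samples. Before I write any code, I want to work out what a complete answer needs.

Strong coding-strand guides against ribosomal genes will have vanished before treatment. Those genes are so dosage-sensitive that their mild template-strand guides should act as partial loss-of-function alleles, so I mustn't discard them or use them as controls. I'll score them separately, comparing log2(stressed/untreated) guide frequencies with non-targeting guides, and plot them by functional class. I expect the ribosomal class to shift toward tolerance, though direct evidence covers only antibiotics in one species. Flat results will be inconclusive, and enrichment will need colony counts, since slow growth can mimic protection.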